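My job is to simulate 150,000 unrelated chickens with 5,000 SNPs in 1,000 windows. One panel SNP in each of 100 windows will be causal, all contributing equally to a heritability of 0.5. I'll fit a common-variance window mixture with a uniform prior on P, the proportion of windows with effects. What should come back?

Poor tagging is the obvious fear with so few markers, but the causal variants are on the panel. I am, though, letting a model choose how many groups of predictors to keep. When predictors swamp observations, it can keep almost all of them, probably by fitting noise. That is how P approaches one with hundreds of SNPs per window and a few thousand animals.

That surplus is missing here. I have thirty records per SNP and five SNPs per window. An empty window can capture only a minute amount of noise, while each causal one explains half a percent of the phenotypic variance, which is unmistakable at this sample size. I expect P near 0.1, and will estimate it directly from all the markers.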